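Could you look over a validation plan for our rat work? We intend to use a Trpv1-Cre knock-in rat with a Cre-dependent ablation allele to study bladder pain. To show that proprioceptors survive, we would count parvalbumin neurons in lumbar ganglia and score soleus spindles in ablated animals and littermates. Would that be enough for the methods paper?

First cross the driver to a reporter and examine the trunk at your study age. In mice, Trpv1-Cre recombines in a subset of proprioceptors that supply back muscles and contact the median motor column, so soleus spindles and lumbar counts cannot establish sparing. Whether rats share this pattern is unsettled, so use the mouse anatomy as your starting point. Look for labeled parvalbumin neurons in thoracic and lumbar ganglia, and labeled VGLUT1 boutons on ChAT-positive cells in both motor columns. If you find them, compare erector spinae endings, median column boutons and mid-thoracic counts with littermates before claiming survival.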